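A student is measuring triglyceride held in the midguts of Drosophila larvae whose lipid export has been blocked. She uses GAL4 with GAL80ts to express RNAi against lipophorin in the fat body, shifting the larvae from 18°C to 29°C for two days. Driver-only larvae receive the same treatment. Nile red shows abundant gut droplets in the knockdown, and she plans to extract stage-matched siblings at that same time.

Question 1. When can a long induction hide gut lipid retention?

Answer. It can do so when enterocyte dynamin is inhibited. Droplets accumulate over 3 to 6 hours but decline strongly by 24, possibly because uptake also fails.

Question 2. Does that concern apply to her larvae?

Answer. No. She is depleting lipophorin, which produces sustained retention, and she has not inhibited dynamin.

Question 3. How should she proceed?

Answer. She should harvest at two days as planned, normalise triglyceride to polar lipid, and compare the result with her shifted controls.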